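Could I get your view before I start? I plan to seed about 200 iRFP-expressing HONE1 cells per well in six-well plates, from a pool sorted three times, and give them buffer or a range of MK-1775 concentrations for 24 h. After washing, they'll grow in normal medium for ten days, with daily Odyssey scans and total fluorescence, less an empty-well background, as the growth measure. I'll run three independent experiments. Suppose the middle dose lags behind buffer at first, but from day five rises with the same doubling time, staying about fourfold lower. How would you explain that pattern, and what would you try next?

Reading fluorescence as growth relies on cells staying attached and carrying a reasonably steady amount of reporter. Adherent HONE1 cells sorted three times should suit that, but WEE1 inhibition can leave enlarged or multinucleated cells, changing the signal per cell. That could distort the first few days. To explain your later gap, however, treated cells would have to remain four times dimmer through many divisions after washout while growing normally. That is unlikely, since dividing cells renew their iRFP and both groups get their biliverdin from the same medium. Enlargement would, if anything, hide some of the early loss.

The method also needs signal comfortably above background. Two hundred cells may be barely detectable, so I would not read much into the shape of the initial lag. A small subtraction error becomes negligible as colonies expand, though, and could not maintain a fourfold ratio.

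Parallel curves on a log scale mean that the cells driving late growth divide at the normal rate. MK-1775 can push cells into mitosis with incompletely replicated or damaged DNA, killing or permanently arresting some while others recover. A fourfold gap fits either about a quarter as many cells founding colonies, a temporary delay of two doubling times, or a mixture.

I would read this as an early, one-off setback followed by normal regrowth, most likely dominated by loss of colony-forming cells. It is not evidence of resistance. Next, count and size the colonies in your scans, confirming with crystal violet at day ten. About a quarter as many normal-sized colonies would indicate loss of founders, whereas similar numbers of smaller colonies would indicate delay. Then use time-lapse imaging over the first three days to see the cells' fates, and compare 24 hours with longer or repeated exposure to see whether regrowth can be suppressed.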